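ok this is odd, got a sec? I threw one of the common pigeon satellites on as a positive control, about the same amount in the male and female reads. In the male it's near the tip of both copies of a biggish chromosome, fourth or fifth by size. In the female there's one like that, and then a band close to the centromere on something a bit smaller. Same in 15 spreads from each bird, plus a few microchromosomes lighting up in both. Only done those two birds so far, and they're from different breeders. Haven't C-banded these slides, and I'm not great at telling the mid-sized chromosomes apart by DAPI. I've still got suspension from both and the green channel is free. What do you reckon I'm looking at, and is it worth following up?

My bet is that you're looking at Z and W. The pigeon Z is about fourth or fifth by size, so the male's two distal signals fit ZZ, and the female has one Z plus a smaller W with its own block near the centromere. Similar read abundance fits too, if the W array roughly replaces a second Z's worth or the microchromosomes hold most of the copies.

The main alternative is an autosomal polymorphism, since the birds come from different breeders. An inversion could move the band inward, though it shouldn't make the chromosome smaller. She could also lack the array on one homologue and have an extra site elsewhere, but that takes two differences. Your 15 spreads show that the pattern is real in each bird, but can't establish sex linkage.

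It's worth following up, in this order:

- C-band the female spreads you've already photographed, saving coordinates and images first. The W should be dark over most of its length. Start with 5% barium hydroxide at 50°C for one to three minutes, then 2x SSC at 60°C for an hour. Practise on a spare slide, as chromosomes are easily overtreated after FISH.
- If that's ambiguous, drop fresh slides and use the green channel for labelled female genomic DNA with excess unlabelled male competitor, which should highlight the W. A chicken Z paint or Z-linked BAC, if you can borrow one, would identify the larger chromosome on a separate slide.
- Check two or three more birds of each sex, ideally both sexes from each breeder. A W band should follow females regardless of source.

If the smaller chromosome isn't the W, or the band turns up in a male, treat it as a polymorphism. If it holds, you have one probe that identifies both sex chromosomes, and it's worth revisiting other abundant satellites you passed over for having equal counts.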